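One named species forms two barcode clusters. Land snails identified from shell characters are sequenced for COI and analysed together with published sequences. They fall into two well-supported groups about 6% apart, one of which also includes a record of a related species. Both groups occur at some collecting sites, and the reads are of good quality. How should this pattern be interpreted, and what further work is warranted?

Treat these as two mitochondrial lineages of unresolved status. Divergence of 6% is common within land snail species, so my best bet is intraspecific variation, although cryptic species or introgression remain plausible. The related species' record may simply be misidentified.

1. Check that record's voucher, locality and source publication, and add more sequences of the relative, ideally from near its type locality.
2. Translate your sequences with the invertebrate mitochondrial code. Stops or frameshifts suggest a nuclear pseudogene, which can give clean reads.
3. Sequence a nuclear marker such as ITS2 from about ten snails per cluster at shared sites, plus verified specimens of the relative. This is the most informative step, because coexisting lineages have the opportunity to interbreed.
4. Dissect adult genitalia and measure shells without knowing their cluster, since shells alone often conceal species.

Consistent nuclear and anatomical differences at shared sites would support two species, one possibly being the named relative. Check types and synonyms before proposing anything new. If nuclear variation is freely shared between clusters, one species is likelier, with introgression or ancestral polymorphism explaining any haplotypes shared with a distinct relative. Should ITS2 prove uninformative, use genome-wide SNPs, for example from ddRAD.

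Meanwhile, report them as lineages A and B under the existing name, and retain both shells and tissue.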